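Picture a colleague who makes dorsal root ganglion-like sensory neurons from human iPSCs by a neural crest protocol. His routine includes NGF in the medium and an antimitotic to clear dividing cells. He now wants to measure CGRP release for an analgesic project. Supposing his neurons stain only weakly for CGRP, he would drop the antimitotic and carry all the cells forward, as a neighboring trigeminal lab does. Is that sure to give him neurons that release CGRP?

No, it is not sure to work. In human iPSC-derived trigeminal placode cultures, neurons picked away from the surrounding flat cells largely lose CGRP, while replating the whole culture preserves expression and release evoked by inflammatory soup. That is established for one placode induction and one maturation medium without added NGF. Whether the flat cells specify fate or just support the neurons remains open.

His induction could produce different non-neuronal cells, and his growth factors could change the need for them. His neurons might also never become peptidergic, whatever surrounds them. Still, clearing the neighbors removes anything they supply, so his routine carries a risk worth testing.

He should begin with a single differentiation and stain a sample for CGRP before any purification. At his normal replating step, he should dissociate the whole culture and divide it into two arms with the same density, matrix and medium, including NGF. One arm gets the antimitotic and the other stays mixed. The placode lab's day 15 timing need not suit his protocol.

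One to two weeks later, he should stain both arms for CGRP and TUJ1. At maturity, for which day 55 is a reasonable starting point, he should expose wells to soup or vehicle for 24 hours and run a CGRP ELISA. Four hours of 80 mM KCl serves as a positive control. Any forskolin must be equal across conditions because it stimulates release. He should convert concentrations to amounts and divide by the neuron count, since the arms may end with different numbers of neurons. Staining alone will not settle the matter, because neurons can contain CGRP without releasing more in response to soup.

If only the mixed arm shows CGRP and evoked release, he should drop the antimitotic. If both do, he can purify as convenient. If neither does, he should check the assay and revisit the induction before committing the project to these cells.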